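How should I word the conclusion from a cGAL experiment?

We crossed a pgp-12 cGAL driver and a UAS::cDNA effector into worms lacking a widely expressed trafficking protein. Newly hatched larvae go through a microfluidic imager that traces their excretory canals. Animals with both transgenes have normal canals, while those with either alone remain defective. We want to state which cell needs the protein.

Best answer: Say "consistent with action in the excretory cell." Your effector follows its driver, and both pgp-12 and glt-3 reporters show additional embryonic expression. Neither single-transgene control excludes rescue from those other tissues.

Cross the driver to UAS::GFP and examine entire embryos while the canals form. Confirm the site using a cleaner promoter, such as T28H11.8, or by cell-specific ZIF-1 depletion of ZF1-tagged protein. For depletion, score a tag-only strain too, since the embryo's own ZIF-1 removes tagged protein from early somatic cells. Proteins needed at that stage call for the zif-1(gk117) background.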